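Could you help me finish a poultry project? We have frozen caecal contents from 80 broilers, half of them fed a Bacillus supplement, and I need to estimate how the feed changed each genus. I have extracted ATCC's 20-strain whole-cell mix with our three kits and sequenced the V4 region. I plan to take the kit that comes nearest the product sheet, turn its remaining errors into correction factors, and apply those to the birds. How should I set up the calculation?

Do not derive correction factors from that mix. A whole-cell mock can miss its label for reasons peculiar to the product, and this one can give about five times its nominal 6% Bacillus with kits that work well elsewhere. Your correction could therefore shrink the very genus you fed. Settle the extraction method first.

1. Buy a second whole-cell mock from another supplier, preferably one resembling a gut community. Extract both mocks at least twice with each kit, along with blanks and split caecal material from three or more birds. Keep the birds separate.

2. Sequence a matching DNA standard to expose errors arising after extraction. A good result here will not tell you whether a cell mock's errors come from the kit or the product.

3. Multiply each strain's cell fraction by its 16S copy number, and divide by the total of those products. Sum these expected shares by genus, then calculate observed-to-expected ratios and Bray-Curtis dissimilarity.

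4. Trace any absent genera. Standard V4 primers amplify Cutibacterium poorly, and Salmonella may be assigned only to family.

5. Look for recovery within roughly 1.5-fold for DNA and threefold for cells. If all kits badly distort one mock alike but recover the other, report the distorted one and leave it out of the ranking. Do not adjust lysis to fit it. A kit that alone fails both is suspect, while failure everywhere points to shared steps.

6. Choose on the interpretable mock, clean blanks and practicality. Confirm that kits differ much less within a bird than birds differ from each other.

Then extract all 80 samples with that kit and compare the feed groups without those factors. Evidence for the Bacillus excess is limited and its cause is unknown, so check it by qPCR and in another lot. Even kits that agree may share a bias.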